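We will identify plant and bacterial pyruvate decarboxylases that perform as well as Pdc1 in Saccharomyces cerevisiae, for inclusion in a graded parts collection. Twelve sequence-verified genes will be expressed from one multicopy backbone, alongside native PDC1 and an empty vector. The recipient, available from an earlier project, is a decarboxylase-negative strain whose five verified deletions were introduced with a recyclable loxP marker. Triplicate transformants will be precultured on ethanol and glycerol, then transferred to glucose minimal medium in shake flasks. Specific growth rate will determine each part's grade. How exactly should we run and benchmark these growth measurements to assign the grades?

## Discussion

The grade is meant to reflect decarboxylase performance, but growth reports that only while decarboxylation limits it. So what else could set the rate? Suppressors can let decarboxylase-negative yeast grow on glucose, but the empty vector would expose an existing one, and independent transformants should expose new ones. If the five deletions include THI3, thiamine synthesis will be impaired, though the usual vitamin supplement should cover that.

The strain's construction gives me more pause. Repeated marker recycling leaves loxP sites on several chromosomes, and Cre can recombine them with one another. Confirming that each gene is absent need not reveal such rearrangements, or other damage acquired along the way. If this host has a low growth ceiling, PDC1 and every moderately adequate enzyme will reach it together. The empty vector would fail, the replicates would agree, and mediocre parts would earn top grades. I can't tell whether this host is impaired, but neither can the planned controls. Multicopy expression could flatten differences even in a healthy host by supplying surplus activity, which I think is likelier still.

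I would therefore first compare the PDC1-complemented recipient with its decarboxylase-positive ancestor carrying empty vector. A substantial shortfall would send me to a freshly built, Cre-free host, unless lowering PDC1 dosage removes it. I would also retest apparent ties in single copy, using a promoter weak enough that PDC1 supports submaximal growth.

For the measurements, wash exponential precultures into buffered, selective minimal medium with 2% glucose and thiamine, shaking at 30 °C in flasks at most one fifth full. Allow several doublings for adaptation, redilute, and fit log optical density against time using at least six exponential points per transformant.

Grade each part by its rate relative to PDC1 in the same run, with confidence intervals and the ancestor's rate alongside. Reserve "as good as Pdc1" for parts staying within a preset margin, say 10%, at limiting expression.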